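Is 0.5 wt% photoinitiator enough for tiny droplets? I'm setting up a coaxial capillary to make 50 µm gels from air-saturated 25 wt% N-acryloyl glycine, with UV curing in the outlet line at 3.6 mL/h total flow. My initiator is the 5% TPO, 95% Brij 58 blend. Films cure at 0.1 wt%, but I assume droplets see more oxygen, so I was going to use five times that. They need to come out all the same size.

Go down to 0.001 wt% of the blend and provide 20 minutes of UV, meaning 1.2 mL of illuminated line at your flow. With 25 wt% monomer, that can cure nearly completely, although oxygen arithmetic suggests otherwise. The blend is chiefly detergent, so even your film loading can weaken the interface and produce a jet of uneven droplets. Evidence across setups is thin, and weak lamps or heavy oxygen ingress may demand more, so verify sizes by microscopy and cure by FTIR. If you see debris, try a longer line first.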